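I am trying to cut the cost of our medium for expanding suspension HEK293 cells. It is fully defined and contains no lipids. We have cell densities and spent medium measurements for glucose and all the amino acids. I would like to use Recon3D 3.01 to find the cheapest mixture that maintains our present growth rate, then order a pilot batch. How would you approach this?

An optimiser will exploit the default triglyceride sink as free food and may underestimate your nutrient needs. Simply closing it makes every recipe infeasible, since membrane synthesis loses its supply of Rtotal, Rtotal2 and Rtotal3.

Shut sinks and demands, then give these generic chains a cytosolic source: palmitoyl-CoA + oleoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Verify synthesis of each donor, choosing an isomer other than linoleoyl-CoA, and rule out ATP or carbon from nothing. Only then minimise cost at fixed growth. The proportions are assumed, so try the recipe in flasks before ordering.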